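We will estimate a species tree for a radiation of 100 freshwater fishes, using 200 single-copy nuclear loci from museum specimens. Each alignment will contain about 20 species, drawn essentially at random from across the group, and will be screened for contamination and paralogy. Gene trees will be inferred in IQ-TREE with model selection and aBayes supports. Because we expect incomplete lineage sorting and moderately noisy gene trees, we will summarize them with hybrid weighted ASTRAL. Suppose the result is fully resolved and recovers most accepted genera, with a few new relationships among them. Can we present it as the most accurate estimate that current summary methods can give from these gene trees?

Let's start with what the method has to work on. Screening addresses contamination and paralogy, ASTRAL accommodates incomplete lineage sorting, and hybrid weighting reduces the influence of unreliable quartets, with aBayes a suitable support measure. With fairly complete gene trees, we would have a strong default.

But each of our trees lacks 80% of the species. A given species appears in about 40 loci, a pair in about eight, and a trio in only one or two. Each gene contains 4,845 of the roughly 3.9 million possible sets of four species, so across 200 genes we expect 0.25 observations per set. About 78% are never seen at all. Many different quartets can inform a deep branch, so the problem is not hopeless, but short branches between small clades may rest on a handful of discordant genes.

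Does random sampling rescue us? It supports consistency as loci accumulate, which says little about accuracy with 200. ASTRAL's objective counts the observed quartets, so at this sparsity different placements can score almost equally, and both the search and the way evidence is normalized can affect the answer. Weighting by support and branch length does not correct for missing taxa. Nor does full resolution reassure us, since the program returns a resolved tree even from weak evidence. Accepted genera are probably the easy branches, whereas our new relationships are likely to be the hard ones.

We also have alternatives aimed at this situation. Asteroid was designed for heavy missingness, and weighted TREE-QMC combines similar quartet weights with a normalization that, as we recall it, copes better with very incomplete trees. That recollection does not establish which would win here.

So we should not call this the most accurate available estimate, because there is a real risk that another summary method does better. We should run those two on the same gene trees and present any new relationship that is weakly supported or changes between methods as unresolved.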